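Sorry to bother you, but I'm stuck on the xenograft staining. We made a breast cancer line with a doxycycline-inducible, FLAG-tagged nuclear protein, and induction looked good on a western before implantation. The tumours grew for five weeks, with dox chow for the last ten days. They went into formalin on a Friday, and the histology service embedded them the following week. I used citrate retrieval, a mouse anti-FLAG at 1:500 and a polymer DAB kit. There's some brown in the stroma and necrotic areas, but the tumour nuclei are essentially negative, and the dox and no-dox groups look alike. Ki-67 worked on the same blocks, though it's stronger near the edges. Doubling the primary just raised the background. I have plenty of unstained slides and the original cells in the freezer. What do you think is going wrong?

The brown is most likely your anti-mouse polymer detecting host IgG in stroma and necrosis. The blank nuclei are a separate problem, and I'd suspect detection first.

- The antibody and retrieval may be inadequate after days in formalin. Switch to a rabbit anti-FLAG validated for paraffin with an anti-rabbit polymer, and try Tris-EDTA at pH 9 for 20 minutes at 95 to 100°C. Titrate around the recommended dilution.
- The tumours may not have induced, through transgene silencing or poor dox delivery. Check the chow's dose and age (625 mg/kg is common).
- The centres may have fixed slowly, which would fit the Ki-67 gradient, although proliferation is often higher at the rim anyway. Judge FLAG in the viable rim, and slice future tumours to 3 to 4 mm before fixing for 24 hours.

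The deciding control is your frozen cells, grown with and without dox for 48 hours, pelleted, fixed as long as the tumours and embedded. Confirm induction by western, then stain the pellets beside the tumours, including a no-primary slide to check the host IgG explanation.

If the induced pellet is negative, the stain is at fault, so try an antibody against the protein itself. If it's positive and the tumour rims stay blank, suspect expression in vivo and check with transgene-specific RNAscope on your spare slides.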